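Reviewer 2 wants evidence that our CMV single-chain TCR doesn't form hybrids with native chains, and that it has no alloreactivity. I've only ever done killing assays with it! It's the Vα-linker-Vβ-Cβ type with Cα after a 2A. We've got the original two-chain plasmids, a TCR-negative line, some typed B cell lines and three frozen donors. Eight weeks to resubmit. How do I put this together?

I'd test pairing under competition in the TCR-negative line and alloreactivity in donor T cells, in parallel, with the two-chain receptor as comparator. This week, order multimer and Vβ antibody, check your panel's HLA coverage, and clone Cα-free and CDR3α-mutated single chains. With Cα, the mutant must reach the surface but not bind multimer.

- In weeks 2 to 4, express the Cα-free construct alone, with Cα, and with parental or unrelated human α chains. A lone α overstates mispairing, so judge by the Vβ staining that survives adding a full-length β from another Vβ family. Check that multimer binding holds with Cα added too. The original β plus those α chains is your positive control. Also test Cα with unrelated β chains, and include a transfer marker.
- In weeks 2 to 5, transduce all three donors with each complete receptor and compare multimer against Vβ staining, allowing for native Vβ using mock cells. Also test the mutant with parental α, taking mutant plus Cα as background. Restored multimer binding means Vα replacement, which could create new specificities.
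- In weeks 4 to 6, coculture the complete-receptor cells overnight at 1:1 with the B cell lines and measure CD137 or IFN-γ. Include mock T cells, since native allo and EBV responses give background, and peptide-pulsed targets as the positive control. Confirm hits in the receptor-transduced line, adding CD8 if needed, and with HLA blocking.

That leaves two weeks for repeats and writing. This format can still pair with native α and there's no established cutoff, so report any residual level against replicate variation, and claim no detectable alloreactivity only against the alleles tested.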